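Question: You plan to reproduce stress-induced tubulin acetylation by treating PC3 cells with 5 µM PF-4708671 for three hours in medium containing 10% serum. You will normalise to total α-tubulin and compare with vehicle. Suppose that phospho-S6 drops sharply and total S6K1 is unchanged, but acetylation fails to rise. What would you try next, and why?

Model answer: The obvious worry is inactive drug, but the drop in phospho-S6 disposes of that.

The weaker assumption is that a targeted block leaves the protein otherwise fit for work. A protein's roles are physically linked, so several can fail together. In TKS5, a double mutation aimed at lipid binding also destroys association with a membrane protein, and that second loss largely explains its failure to reach endosomes.

Here, the inhibitor may remove something that acetylation needs, possibly dephosphorylated S6K1 in the cytoplasm. One could then wrongly dismiss S6K1's involvement in the stress response. More drug or longer exposure would only lower acetylation in these cells.

I would switch to real stress, because PF-4708671 inhibits S6K1 while boosting Thr389 phosphorylation, whereas stress diminishes both. I would compare vehicle, 10 µM drug and starvation at three hours, blotting phospho-Thr389, phospho-S6, acetylated tubulin and their totals. Starvation should give less phospho-Thr389 and more acetylation, and the drug the reverse. Since the drug may also disturb non-catalytic functions, I would test the requirement for S6K1 by depletion and re-expression, allowing for compensation by S6K2.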